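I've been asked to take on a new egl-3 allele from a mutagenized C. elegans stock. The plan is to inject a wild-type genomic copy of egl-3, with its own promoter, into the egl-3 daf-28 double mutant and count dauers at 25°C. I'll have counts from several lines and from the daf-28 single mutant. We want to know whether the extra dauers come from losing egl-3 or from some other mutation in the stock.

Before I order primers, I should think about what convertase rescue can tell me. In this dauer assay, EGL-3 transgenes aimed at neurons or intestine reverse most of the defect, and even one aimed at muscle helps. Yet expression of the substrates INS-4 and INS-6 is detected only in neurons. The reason is unsettled, and labs differ on whether distant tissues rescue. If I had to say where the enzyme normally works, I'd check several tissues for my own phenotype and then try removing the native enzyme from each.

But my question is only which gene is responsible, and the construct uses that gene's own promoter. Restoring it answers the question wherever cleavage happens. Ordinary rescue will do.

1. I'll sequence the construct to confirm that the coding region is intact.
2. I'll inject it with a fluorescent marker and establish two or three independent lines. The daf-28 mutation stays in, since egl-3 single mutants don't show this defect.
3. I'll raise synchronized progeny at 25°C on uncrowded, well-fed plates, with the daf-28 single mutant alongside.
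4. For each line, I'll divide dauers by total animals, separately for transgenic worms and their non-transgenic siblings. This comparison matters most, because the siblings share both the plate and the stock's other mutations.
5. I'll repeat the assay on separate days and look for agreement between lines.

If carriers fall back toward the daf-28 level while their siblings stay high, I'll conclude that losing egl-3 causes the extra dauers in this background. If they don't, I'll check that the construct is expressed before blaming another mutation.

A tissue panel would add nothing to that conclusion. I'm going ahead with the genomic construct as planned.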